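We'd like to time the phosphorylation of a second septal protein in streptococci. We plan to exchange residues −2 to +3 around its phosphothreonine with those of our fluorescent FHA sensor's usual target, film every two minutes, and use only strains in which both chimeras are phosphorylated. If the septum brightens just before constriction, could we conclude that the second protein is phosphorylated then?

The usual fear is that editing would prevent phosphorylation, but your choice of strains covers that. My concern is that you assign a signal to a whole protein because it carries a short recognition sequence. A binder can stay with its old partner after such a sequence moves, probably because it touches other surfaces or finds that partner more available. Your sensor is likely to remain, more faintly, on its usual target, so you would credit one protein with the other's timing.

The local phosphopeptide alone doesn't decide where an FHA domain goes in cells. Replace each chimera's phosphothreonine with alanine in separate strains, and see which change removes the signal. If it is the old target's, model the domain against both complete proteins, and mutate contacts unique to that target in the substrate, the sensor and both, checking phosphorylation and sensor levels. Also try domains with other peptide preferences, since a shared destination would suggest site availability. Assign the timing to the second protein only if the signal requires its threonine and the kinase.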